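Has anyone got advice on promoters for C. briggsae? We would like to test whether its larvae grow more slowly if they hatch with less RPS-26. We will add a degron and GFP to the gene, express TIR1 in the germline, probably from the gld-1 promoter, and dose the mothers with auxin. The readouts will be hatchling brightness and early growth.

Try sun-1p first. In C. elegans, sun-1p::TIR1 with maternal auxin lowers hatchling RPS-26 and slows early growth, whereas a gld-1p line leaves hatchling levels unchanged. The cause is unresolved, and you will need to check whether C. briggsae behaves alike.

Start with 250 µM IAA for 24 hours from L4, then hatch the embryos without auxin. Compare GFP per pixel in many fresh hatchlings against offspring of untreated mothers of the same strain. The C. elegans drop is only about a tenth. Interpret growth once you have confirmed a drop in yours.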